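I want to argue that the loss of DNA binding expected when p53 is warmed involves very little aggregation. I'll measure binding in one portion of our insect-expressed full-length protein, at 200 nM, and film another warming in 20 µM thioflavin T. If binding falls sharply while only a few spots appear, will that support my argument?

No, because your imaging would be biased toward that conclusion. With this p53, 10 or 20 µM ThT present during assembly reduces the aggregation detected. A few spots could therefore accompany substantial aggregation in the undyed portion used for binding.

Use 1 µM ThT, which shows individual aggregates at 200 nM protein without significantly changing their formation. Match the buffer, temperature and timing between the two portions, and count spots against a dye-only blank. Decide whether aggregation accompanies the loss of binding from those 1 µM movies.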